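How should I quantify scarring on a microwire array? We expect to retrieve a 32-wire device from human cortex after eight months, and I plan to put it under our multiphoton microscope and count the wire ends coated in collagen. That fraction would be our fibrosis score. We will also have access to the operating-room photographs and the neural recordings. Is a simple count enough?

Try to match any vessels in the coating to the pre-insertion photograph before you call it fibrosis. On Utah arrays taken from human cortex, tip coverings can include native pia, which gives a collagen signal just as scar does. Matching is unproven for microwires, but it is the place to start.

Leave the device uncleaned and collect second-harmonic images from the side and end-on (920 nm excitation, detection near 460 nm, 10% tile overlap). Trace the vessels and lay the traces, with the wire positions, over the photograph. Because wires can bend, check that several branch points line up together at the known implant site.

Then plot spike amplitudes for wires in any matching area through the final session. Large spikes argue against those wires having failed to penetrate. The match itself cannot tell you whether the pia arrived during removal or the wires backed out earlier.

Describe convincingly matched tissue as containing pia, possibly alongside scar, and enter everything else as collagen-rich adherent tissue of undetermined origin.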